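A rat placed on a rotating rod sometimes simply lets go. I've been reading that after spinal injury even trained animals may refuse the task, so entering zero seconds for them understates their recovery. The stopwatch records ability only when willingness comes with it.

Yeast tests of phosphate transporters have a similar weakness. A feeble transporter can produce no growth when phosphate is the sole phosphorus source, probably because it has to feed the entire cell. In both cases, something real goes uncounted for failing a second hurdle.

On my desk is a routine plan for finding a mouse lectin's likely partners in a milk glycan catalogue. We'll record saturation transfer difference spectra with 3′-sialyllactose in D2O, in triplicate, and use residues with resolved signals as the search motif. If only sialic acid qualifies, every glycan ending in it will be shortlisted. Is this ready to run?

The search rule turns no response into no role, as the zero score and the empty plate do. Here the underlying ability is touching the protein, and the second hurdle is having a readable, nonexchangeable proton within about 5 Å of its protons. Galactose can miss that hurdle, even at the linkage position, while contributing nearly a third of the contact surface. Our motif would then be too short, and our shortlist padded with glycans that don't bind. Triplicates would merely repeat the omission.

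The plan needs an addition, because signals confined to sialic acid don't demonstrate sufficiency. I'll include its α-methyl glycoside and 6′-sialyllactose, matched to the parent at 2 mM, with 40 µM lectin and 2 s saturation. Overlapped protons will be marked undetermined. Binding by all three would justify the broad search. If only the parent binds, we'll search for sialic acid linked α2,3 to galactose, and verify that motif by competition.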